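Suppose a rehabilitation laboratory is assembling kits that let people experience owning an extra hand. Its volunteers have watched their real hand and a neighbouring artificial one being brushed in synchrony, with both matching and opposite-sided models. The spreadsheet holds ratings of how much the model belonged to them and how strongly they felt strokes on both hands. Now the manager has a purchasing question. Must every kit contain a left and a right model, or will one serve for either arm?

A quick overall score could lead the manager to buy too few hands. Think about what goes into that score. As long as you can see your own hand, synchronous strokes may be felt on both hands almost equally whichever model is on the table. Your sense that the model belongs to you, however, weakens when its side is wrong. Average a rating that moves with one that stays put, and you halve the raw difference without necessarily halving the noise. The test may come out nonsignificant, and somebody announces that one model will do.

These kits are meant to produce ownership, so base the purchase on ownership. Take each volunteer's belonging rating with the matching model, subtract their rating with the opposite model, and run a paired t-test. Look at the confidence interval too. If it shows a loss that matters, buy both models. Settle for one only if it excludes such a loss.

Then plot the touch differences separately. Their apparent indifference to side rests on slender evidence, so check it, but remember that even vivid double touch cannot establish ownership.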